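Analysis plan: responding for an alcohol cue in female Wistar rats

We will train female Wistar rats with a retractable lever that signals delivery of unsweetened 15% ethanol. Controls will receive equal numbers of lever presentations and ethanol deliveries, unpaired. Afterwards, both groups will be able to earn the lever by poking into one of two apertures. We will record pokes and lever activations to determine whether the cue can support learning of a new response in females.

The conventional analysis would use only the first session, when extinction is smallest. That risks a false negative. In non-deprived male Long-Evans rats, an ethanol-paired lever can yield no aperture preference at first. The preference emerges in only some later sessions, and only among sign-trackers, the animals that engage the lever in training. Findings vary across laboratories, and food cues commonly work in one session. Because the timing is unproven in Wistar females, we will start with four daily tests and check it.

Before testing, we will classify sign-trackers from training records. The lever will replace the fluid port, flanked by the apertures, and no ethanol will be given. Each of the first three active pokes will present the lever for 2.5 seconds, after which a variable-ratio 2 schedule will apply. Inactive pokes will have no consequence. Sessions will end 30 minutes after the first active poke, or at 60 minutes without one. We will omit the optional aperture habituation, which does not guarantee an early effect.

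The outcome will be each rat's active minus inactive pokes. We specify five paired-versus-unpaired comparisons, one for the four-session mean and one for each session. We will repeat these for paired sign-trackers against controls and apply Holm's correction across all ten. The combined comparison may be nonsignificant even with four sessions, and we will not infer a change merely because one day is significant and another is not.

We expect total poking to decline. Activations of the earned lever will be reported separately, as they measure attraction without establishing reinforcement.

To check timing, we will plot the first cohort's outcome by session and group with 95% confidence intervals, displaying sign-trackers separately. Every rat will complete all four sessions regardless of the first day's result.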